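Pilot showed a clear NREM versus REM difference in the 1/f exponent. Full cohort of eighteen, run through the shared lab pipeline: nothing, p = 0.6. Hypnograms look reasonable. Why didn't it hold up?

My first suspect is that the shared pipeline measures something different from your pilot analysis, though the p value alone can't establish that. The quickest test is to run the pilot recordings through it with their original epochs and labels.

If the effect disappears, swap settings one at a time. Start with the fit range and fixed versus knee mode, since a 30 to 45 Hz slope and a broadband exponent can behave quite differently across stages. If these are intracranial spectra fitted with a knee over about 1 to 45 Hz, compare knee frequency too, especially N3 versus REM. The bend can shift with stage, changing a straight slope while the knee model's exponent barely moves. Don't assume this for scalp EEG. Then check low-pass and notch filters, referencing and channel averaging. Rerun the cohort with the pilot's settings, unless this reveals a pilot artifact such as muscle activity.

If the effect survives, check the cohort's labels. Reasonable hypnograms can still be offset from the EEG or have their codes misread, with 4 meaning REM in one scheme and deep sleep in another. The epochs actually analyzed should show spindles in N2, strong delta in N3 and neither in REM. Also confirm that NREM includes the same stages as before and that the test is paired.

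Then plot all eighteen paired differences, noting anyone with only a few minutes of clean REM. If everything checks out and the confidence interval excludes the pilot's effect, the pilot probably overestimated it, as small samples often do. An interval covering both that effect and zero means the result is inconclusive.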